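My reading keeps returning to one idea: a correctly built molecule can fail simply because the cell never moves it to the right place.

The first example is an NADPH sensor made of two linked proteins. With a long linker, it misses its intended organelle despite a perfectly serviceable targeting peptide. The cause is unknown, but I would certainly have blamed the peptide.

The second is Cas13, which is directed to RNA by a guide. Ordinary guides scarcely leave the nucleus, so their sequences get blamed for weak effects in the cytoplasm. Both times, a transport failure gets charged to an innocent sequence.

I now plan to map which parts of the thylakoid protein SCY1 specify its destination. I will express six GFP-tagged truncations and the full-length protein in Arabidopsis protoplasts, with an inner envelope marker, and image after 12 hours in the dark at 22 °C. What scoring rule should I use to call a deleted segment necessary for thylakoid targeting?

My truncations are the sequences on trial, and their verdict also depends on transport being available. If even intact SCY1 stops in the stroma, a stromal truncation tells me nothing about the last step. I could declare dispensable segments essential.

That is exactly the position in darkness. SCY1 is imported, but reaches thylakoids only with illumination, probably because insertion needs a stronger proton motive force. Unlike the other two obstacles, this one can be switched without recloning, which I can exploit.

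I will divide every transfection between dark and lit plates for 12 hours, timed to the donors' day, and score about 16 cells each. Dark plates will distinguish envelope retention from release into the stroma. Lit plates will test onward delivery. I will call a segment necessary for that step only if its deletion leaves the fusion stromal in light while full-length SCY1 overlaps chlorophyll.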